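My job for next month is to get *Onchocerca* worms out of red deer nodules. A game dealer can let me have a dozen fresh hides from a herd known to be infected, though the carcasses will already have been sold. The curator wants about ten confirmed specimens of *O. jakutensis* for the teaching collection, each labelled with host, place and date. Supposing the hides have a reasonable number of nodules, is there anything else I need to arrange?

Having only hides would matter if I were asked which species the herd carries. *O. flexuosa* nodules remain on the carcass when red deer are skinned, going by what has been observed directly though not enumerated, so hides would give me no grounds for calling that worm scarce.

But the curator wants specimens of *O. jakutensis*, and its nodules come away on the hide. Each label will say only that this worm came from this host at this place and time. Nothing left on a carcass could make that wrong, whatever the reason for the two species separating. The dealer's hides are the right material, and the ordinary procedure will do.

1. I'll note the locality and date for each hide, lay it hair side down, and look and feel over the lower back and thighs.
2. I'll cut out the nodules and put them in tubes marked with the hide number, so that every worm keeps its collection details.
3. I'll make up 10% v/v subtilisin solution at pH 8.0 and add 2 drops of Mollescal-C for every 10 ml.
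4. I'll digest the nodules at 58 °C, beginning with 2 hours for the small ones, and lift the worms out once they are free.
5. I'll fix them in 70% ethanol and identify them under the microscope, choosing those that show their features well enough for students.
6. I'll confirm the chosen worms in the usual way, by sequencing nd5 from a small piece of each, and write the labels.

That leaves only reagents, tubes and a water bath to organise. I'll accept the twelve hides, fix a collection day with the dealer, and work through them until the curator has ten confirmed specimens.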